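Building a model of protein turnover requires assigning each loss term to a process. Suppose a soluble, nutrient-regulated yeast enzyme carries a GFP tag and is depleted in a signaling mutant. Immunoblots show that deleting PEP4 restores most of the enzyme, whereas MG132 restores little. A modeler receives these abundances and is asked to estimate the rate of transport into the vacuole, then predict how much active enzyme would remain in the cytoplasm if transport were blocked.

Establish that transport occurs before fitting its rate. Treating all rescued protein as vacuolar cargo will produce a number even if none enters the organelle. Loss of Pep4 may change amino acid pools and TORC1 signaling, removing a phosphorylation that triggers degradation elsewhere. This mechanism is untested and its frequency unknown, but the whole rescue could be indirect. The first two steps below carry the most weight.

1. Locate the enzyme in wild-type, mutant, pep4Δ and double-mutant cells. Mark vacuoles with CMAC and measure their GFP separately from the cytoplasm. True cargo should accumulate in protease-deficient vacuoles.

2. Seek evidence of delivery while Pep4 is present. The protease-resistant tag should leave luminal fluorescence and a band near 27 kDa. Calculate free GFP / (free GFP + full-length fusion), which should be elevated in the mutant and reduced in the double mutant. Include a tagged, endocytosed transporter as a positive control.

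3. Compare migration across strains, with and without phosphatase treatment. If the rescued enzyme is less phosphorylated, suspect that the trigger for degradation has changed.

4. Plot single-cell fluorescence from independent cultures. A blot can conceal rescue confined to a subpopulation, which one rate constant would describe poorly.

5. Show that MG132 stabilizes a known proteasome substrate, and follow the double mutant through a cycloheximide chase. Persistent decay suggests another route, testable by blocking both pathways. Compare untreated levels too, since cycloheximide activates TORC1.

Include a vacuolar transport term when rescue coincides with luminal accumulation and Pep4-dependent GFP release, as it does for membrane cargo visibly delivered there. If the enzyme recovers in the cytoplasm, use a loss term of unspecified location and withhold the prediction about blocking transport. With abundances alone, state that the data fit either vacuolar degradation or an indirect effect of vacuolar function on stability.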